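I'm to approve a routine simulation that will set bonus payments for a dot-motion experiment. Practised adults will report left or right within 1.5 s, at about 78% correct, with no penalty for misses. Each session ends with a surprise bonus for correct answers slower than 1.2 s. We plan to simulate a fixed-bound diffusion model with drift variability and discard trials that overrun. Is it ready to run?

Discarding overruns assumes that the limit affects only what gets recorded. But the people being recorded can learn that limit, and anyone who sees a cutoff coming may act on weaker grounds in order to beat it.

My simulated observers will wait as long as their evidence takes. Real ones will probably settle for less and less, even though missing costs nothing. So the simulation could level off comfortably above chance while our participants slide towards guessing, a gap of perhaps 20 percentage points at the deadline. I would then price the bonus on the wrong success rate.

It isn't ready. I'll add a version with the same rising urgency signal in both accumulators, giving very few omissions and accuracy that declines gradually to roughly 50% at 1.5 s, even for easy motion. Labs disagree about this pattern, so pilot data should choose between the versions. I'll count each person's omissions, fit single-trial accuracy against response time with a piecewise logistic curve, and evaluate it at 1.5 s. Payments will come from whichever model reproduces both the omissions and the late accuracy.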